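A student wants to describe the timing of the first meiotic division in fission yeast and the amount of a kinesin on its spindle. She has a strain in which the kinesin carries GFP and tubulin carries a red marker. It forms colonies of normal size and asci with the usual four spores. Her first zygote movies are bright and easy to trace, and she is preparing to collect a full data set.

Film an untagged-motor control through meiosis I before treating any of these movies as normal behavior.

**Question 1. What should she expect that control to reveal, given that her strain seems healthy?**

She should expect the tagged strain to show a partial version of the motor's mutant phenotype. Growth tests only mitosis, and spore counts are insensitive because abnormal spindles often complete division. Pkl1-3×GFP can spare rich-medium mitosis yet shorten the meiotic metaphase spindle, prolong that phase and cause anaphase protrusions in virtually every zygote. Cut7-GFP can cause collapse, while Klp2-GFP can lengthen the metaphase spindle. Few fusions have been examined, and the reason for the sensitivity is unproven, so hers needs its own test.

**Question 2. How should she collect and compare the movies?**

She first lists the mutant's visible defects so that she can score them directly, since some never show in a length trace. She then records both strains, with the same tubulin marker, in rich-medium mitosis, mating-medium mitosis and meiosis I. Vegetative neighbors of the zygotes supply the middle condition, which distinguishes medium from division type. Stacks are taken once a minute for three to four hours, through spindle disassembly.

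She divides every trace into assembly, metaphase plateau and anaphase, and compares duration, length, velocity and defect frequency within each. A defect implicates the tag when it exceeds the matched control's rate. Around twenty cells per condition show large effects, while finding none among n only excludes rates above about 3/n.

**Question 3. If only assembly matches the control, what can she report?**

She can quantify the motor late in assembly. Using sum projections, she divides the integrated, background-subtracted GFP line scan by its tubulin counterpart, which allows for the extra tubulin in meiotic spindles. She should note that fusion levels may differ from native ones. Timing for later phases must come from untagged cells or another validated tag.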